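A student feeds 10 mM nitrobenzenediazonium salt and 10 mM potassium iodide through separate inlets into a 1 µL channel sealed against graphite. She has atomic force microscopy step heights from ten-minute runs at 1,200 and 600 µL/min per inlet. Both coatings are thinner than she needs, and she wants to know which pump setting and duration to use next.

Each height reflects the radicals that survived to graft. Radicals form at rate P alongside iodine, which removes them at k[I₂][radical], with k around 10¹⁰ M⁻¹ s⁻¹. Where this loss dominates, their concentration settles near P/(k[I₂]). Slowing initially helps mixing, but eventually iodine accumulation can outweigh production, leaving just a monolayer.

She should therefore seek an intermediate flow. Dividing 1 µL by a trial residence of 0.2 seconds gives 150 µL/min per inlet. Because the optimum and mechanism remain uncertain, she should compare 50, 150 and 450 for ten minutes each, then run longer at whichever grafts most.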